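When does a buffer become part of the experiment?

Microbiologists use phosphate to steady the pH while testing organic acids on bacteria. In mildly acidic broth, a concentration that is harmless alone can greatly strengthen an acid's inhibition of growth, possibly by raising ionic strength. The acid gets all the credit.

Botanists stain cell walls with antibodies. A salty buffer that suits one antibody family can make others label faintly, probably by weakening their binding, so a wall sugar seems scarce.

In each case, a plentiful ingredient that nobody varies produces an effect that is attributed to the subject.

**Exercise**

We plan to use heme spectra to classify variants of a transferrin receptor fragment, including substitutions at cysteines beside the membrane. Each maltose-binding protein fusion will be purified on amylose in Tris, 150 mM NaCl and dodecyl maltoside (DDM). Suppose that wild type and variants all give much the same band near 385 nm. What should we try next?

**Solution**

Every sample shares an excess of DDM, as the cultures share phosphate and the sections share salt. The vulnerable interaction, corresponding to antibody binding, is the bond between cysteine and heme iron. If the wild type has already lost one such bond, a mutation has little left to reveal, and damaging variants will be classed as harmless.

Limited evidence shows just this behaviour: the fragment has two cysteine ligands in Triton X-100 but looks like its cysteine mutants in DDM. The mechanism is unproven.

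Simply using less, as with phosphate or salt, risks losing solubility, so change the detergent. Solubilize wild-type membranes in 1% fresh Triton for an hour at 4°C, then wash and elute in 0.1%, alongside a DDM portion. Look for a split band near 370 and 450 nm. If only Triton preserves it, purify all the variants in Triton beside the wild type. Classify them by band shape, since ligand mutants can retain heme, and report both detergents.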